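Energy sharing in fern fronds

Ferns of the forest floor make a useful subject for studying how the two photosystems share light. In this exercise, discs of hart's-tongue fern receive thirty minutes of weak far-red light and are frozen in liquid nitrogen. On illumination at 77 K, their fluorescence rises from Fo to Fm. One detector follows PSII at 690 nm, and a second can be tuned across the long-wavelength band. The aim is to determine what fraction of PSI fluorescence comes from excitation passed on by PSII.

Let the frond determine the second wavelength. The PSI peak at 735–740 nm includes direct PSII light, which looks like transferred excitation. Tuning far to the red also fails, because PSII in leaves has a smooth tail that outlasts the PSI band.

1. Measure R = (Fm − Fo)/Fm at 690 nm and every 10 nm from 730 to 780 nm, using fresh, matched discs in replicate. Record the Fm spectrum too.
2. Detect PSI where R is lowest. PSII has much the higher R, so this trough marks the purest signal. Expect it near 750 nm, although that expectation rests on a few flowering plants.
3. Estimate the remaining PSII share, γ(λ) = (a + bλ)/Fm(λ), by fitting R(λ) = γR690 + (1 − γ)RI over 730–780 nm. Least squares gives a, b and RI, the ratio for pure PSI.
4. Confirm that the fit reproduces the trough, RI lies below every measured R, and γ lies between zero and R/R690.
5. At the trough, calculate the spillover fraction, S = (R/R690 − γ)/(1 − γ).

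Omitting γ can inflate S by about 0.1, so also show S for γ from 0 to 0.20.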